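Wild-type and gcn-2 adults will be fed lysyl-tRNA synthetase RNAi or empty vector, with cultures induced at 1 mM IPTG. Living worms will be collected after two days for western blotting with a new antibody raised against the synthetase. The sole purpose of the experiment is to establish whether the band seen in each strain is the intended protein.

Induction will remain at 1 mM. Gentler silencing is needed when an essential gene's depletion serves as a stress for comparing survival, since overwhelming both genotypes can mask a difference in tolerance. This experiment only tests a band's identity, for which the fullest depletion gives the clearest answer. We will load equal amounts of lysate, normalize the band to total protein, and compare RNAi with vector within each strain. Reproducible fading at the expected size will support specificity. If the band persists, we will check knockdown before judging the antibody.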